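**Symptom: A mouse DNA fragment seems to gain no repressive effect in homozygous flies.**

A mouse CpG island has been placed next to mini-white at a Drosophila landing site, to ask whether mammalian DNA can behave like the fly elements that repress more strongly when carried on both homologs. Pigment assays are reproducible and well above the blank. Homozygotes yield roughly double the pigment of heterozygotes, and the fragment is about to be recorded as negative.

Pigment from mini-white need not be proportional to copy number, and at some landing sites homozygotes make far more than twice as much as heterozygotes. A doubling can therefore mean that the mouse fragment is suppressing a much larger rise.

To resolve this, assay the reporter without the island at the same site, alongside the test line, using both zygosities matched for age and sex. Compute (island heterozygote / island homozygote) / (control heterozygote / control homozygote). A result above 1 by more than its uncertainty supports pairing-sensitive silencing. A result near 1 is negative for this site only.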